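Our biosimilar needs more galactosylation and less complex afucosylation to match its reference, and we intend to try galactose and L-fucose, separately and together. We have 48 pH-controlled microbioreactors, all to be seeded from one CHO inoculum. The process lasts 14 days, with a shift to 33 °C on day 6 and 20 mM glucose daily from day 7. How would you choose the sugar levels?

Differences in cell age often muddy such comparisons, but your shared inoculum removes that concern. The harder issue is that both candidates belong to the same chemical family as the bulk nutrient. An additive heavily outnumbered by its own kind may get little use, so a screen confined to small additions can understate what it is able to do.

Your cells will see 20 mM fresh glucose each day. Against that, a few millimolar of either sugar might give a flat response, and persuade you that feeding cannot close the gap to the reference.

Make percentage of fed sugar your design variable. Both precursors can seem ineffective as extras over a complete glucose feed, yet move the profile once they displace a good part of it. Keep the daily total at 20 mM from day 7. On a molar basis, test galactose at 10, 21, 42 and 83%, and fucose at 8, 17, 33 and 67%, with all-glucose controls. In mixtures, start with the combined share below about 85%. For example, 42% galactose with 33% fucose means 8.4 mM galactose, 6.6 mM fucose and 5 mM glucose.

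Experience elsewhere is uneven, and competition with glucose is only a possible explanation, since amount and schedule change too. Reserve vessels for the same test sugar additions with undiminished glucose, to see whether withholding it matters for your line.

Track glucose, viability and osmolality, cutting back any fraction that exhausts the glucose. Exclude high-mannose species when scoring afucosylation, and select the smallest replacement that reaches your reference range with acceptable titer.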